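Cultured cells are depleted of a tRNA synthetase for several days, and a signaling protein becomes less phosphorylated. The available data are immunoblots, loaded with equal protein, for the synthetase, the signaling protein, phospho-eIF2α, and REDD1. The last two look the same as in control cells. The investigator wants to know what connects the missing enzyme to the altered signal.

Begin with what produces a band. A protein made at rate s and degraded with constant k follows dP/dt = s − kP, so it settles at P = s/k. If both terms fall threefold, P is unchanged, however short-lived the protein. Equal loading also divides out losses shared across the proteome, and phospho-eIF2α registers only one inhibitory route. Normal bands are therefore compatible with severely reduced synthesis, although why they fail in practice is unknown.

Label incorporated during a short pulse instead approximates background plus a term proportional to synthesis. Subtracting background and dividing by the control cancels the proportionality constant:

Relative synthesis = (knockdown − background)/(non-targeting − background).

Obtain these values for each knockdown when the phenotype appears, as acid-precipitable counts per cell after two hours with [³⁵S]methionine/cysteine in replete medium. For background, add 100 µM cycloheximide 30 minutes beforehand.

Finally, if a measured deficit suffices to change signaling, imposing it another way should do likewise. Because cells adapt, duration must match as well as depth. Bracket the deficit with cycloheximide, renewed daily throughout the knockdown period, and confirm with lactimidomycin. Compare phosphorylated over total protein. A match makes reduced translation a possible cause, while a mismatch argues against general inhibition.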